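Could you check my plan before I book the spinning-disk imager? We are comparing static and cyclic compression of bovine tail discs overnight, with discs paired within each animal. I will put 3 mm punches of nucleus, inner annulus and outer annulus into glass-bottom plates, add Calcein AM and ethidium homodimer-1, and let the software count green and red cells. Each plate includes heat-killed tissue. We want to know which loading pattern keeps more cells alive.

Add a collagenase treatment before the dyes, and give each plate freshly dissected tissue from all three regions. Even in a small punch, calcein can miss living outer annulus cells, probably through poor penetration, while ethidium still marks dead ones. Your software could then score healthy tissue at a few percent viable when it should be about 90%. The killed wells would look perfect either way.

Incubate all punches for 1 hour at 37°C in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM. Move each into 1 mL of serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for another hour at 37°C, protected from light. Wash twice and image immediately in PBS, locking exposures using both fresh and killed wells.

Calculate 100 × green/(green + red) from at least three fields per punch, away from cutting damage. Compare loading patterns only once every fresh region exceeds roughly 85% and killed tissue is near zero.

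Validation is limited, so compare red counts in digested and undigested killed punches to check that you are not losing dead cells.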